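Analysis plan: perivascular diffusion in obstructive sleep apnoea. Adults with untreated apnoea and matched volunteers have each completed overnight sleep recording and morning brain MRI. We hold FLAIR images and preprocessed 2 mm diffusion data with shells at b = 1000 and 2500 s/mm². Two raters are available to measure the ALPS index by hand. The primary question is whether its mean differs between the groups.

Placement map. Raters will work on colour fractional anisotropy (FA) images from which voxels with λ2/λ3 above 1.8 have been removed. This ratio of middle to smallest eigenvalue will come from the b = 1000 shell. The threshold will be locked once pilot images confirm that it removes recognised crossings and preserves coherent tracts.

Rationale. Neither hue nor FA reliably exposes a minority of left–right fibres. A one-tenth share in one region can add roughly 0.1 to the index, enough to imitate or conceal a group difference.

Measurement. At the lateral ventricle bodies, blinded raters will position 2 × 2 voxel regions in the projection (blue) and association (green) bands bilaterally, relocating any that include removed voxels or lesions. ALPS equals (Dxx,proj + Dxx,assoc)/(Dyy,proj + Dzz,assoc).

Reporting. Independent placements on unaltered images will be reported alongside. An apnoea effect that shrinks after masking may partly reflect fibre architecture.

Limitations. Small fractions and crossings below about 50° escape detection, and real perivascular signal may be discarded. The adjustment lacks tracer validation.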